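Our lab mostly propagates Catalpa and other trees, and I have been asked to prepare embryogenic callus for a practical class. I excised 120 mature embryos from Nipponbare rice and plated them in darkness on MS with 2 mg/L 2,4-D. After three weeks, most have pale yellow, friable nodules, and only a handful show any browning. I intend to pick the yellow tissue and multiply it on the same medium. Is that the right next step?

Yes, go ahead. The time to question 2,4-D with little cytokinin is when you start from mature Catalpa bungei embryos, which tend to form brown, dying callus on it and do better on medium rich in benzyladenine. Your embryos are rice, for which 2,4-D is the established inducer, and pale yellow nodules are the tissue you want. Move them to fresh medium, leaving behind any brown or watery parts. Keep the plates dark, subculture every two to three weeks, and check that a sample regenerates before the class.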